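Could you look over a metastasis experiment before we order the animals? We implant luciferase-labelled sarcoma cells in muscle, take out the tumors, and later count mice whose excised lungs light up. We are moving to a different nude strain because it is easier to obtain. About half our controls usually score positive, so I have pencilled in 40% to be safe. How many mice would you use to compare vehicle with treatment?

Choose histology as your endpoint before choosing a number. Your usual rate reflects both how often tumors spread and whether the deposits grow large enough to see. A new host can have just as many affected mice and almost no luminescent lungs, which no modest discount covers. Ewing sarcoma in BALB/c nudes can behave this way.

The evidence is narrow and labs report mixed outcomes, so test about ten untreated mice first, preferably beside your old strain. Operate at a matched volume, such as 0.8–1 cm³, and take delayed surgery as a warning. Image all lungs, fix them all, and read evenly spaced hematoxylin and eosin sections, cutting deeper into negatives. See how many histology-positive lungs the camera caught.

Then use the histological control rate a, target rate b and their mean m:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

For 50% versus 20%, you need 39 evaluable mice per arm at 80% power and two-sided 5% significance. If imaging is indispensable, keep your current strain.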